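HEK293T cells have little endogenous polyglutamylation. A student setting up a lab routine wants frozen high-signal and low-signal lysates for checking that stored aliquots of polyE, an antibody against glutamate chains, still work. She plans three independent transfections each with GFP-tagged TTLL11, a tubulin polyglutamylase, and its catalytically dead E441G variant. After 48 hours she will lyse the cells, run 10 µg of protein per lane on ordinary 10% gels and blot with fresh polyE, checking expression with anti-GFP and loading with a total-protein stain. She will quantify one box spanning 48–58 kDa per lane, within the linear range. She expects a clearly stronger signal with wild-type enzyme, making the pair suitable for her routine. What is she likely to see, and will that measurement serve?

I'll start with whether TTLL11 makes what polyE sees. The antibody recognizes runs of roughly three or more terminal glutamates, and TTLL11 builds extended chains. Low endogenous modification might leave few primed side chains to elongate, but tubulin is abundant, TTLL11 can also extend the tubulin tail itself, and 48 hours of overexpression allows product to accumulate. I expect plenty of epitope.

Could the GFP tag contribute anything besides an expression signal? It adds about 27 kDa, putting the fusion well above the box, so any self-modification of the intact enzyme won't be counted. E441G may still bind microtubules and compete with endogenous enzymes, but it cannot build chains, and the starting level is low. She only needs that lysate to be low, so a faint band is harmless.

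An ordinary 10% gel may barely separate alpha- and beta-tubulin, and added glutamates can shift or broaden the bands. That would matter if she were assigning the signal to a subunit, but both run at about 50–55 kDa, within her box. Other glutamylated proteins could fall there too, yet their chains are equally valid targets for testing whether polyE still binds.

Overexpression could stress the cells or vary between dishes. Three transfections, anti-GFP and the total-protein stain will reveal differences in expression and loading, while staying in the linear range keeps saturation from flattening the contrast. Fresh antibody establishes what a working aliquot should give, and the chains are covalent, so I expect them to survive frozen storage.

She is likely to see a strong, possibly broad band around 50–55 kDa with wild-type TTLL11 and little signal with E441G. The single box measures the contrast her routine needs, and she should go ahead as planned.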